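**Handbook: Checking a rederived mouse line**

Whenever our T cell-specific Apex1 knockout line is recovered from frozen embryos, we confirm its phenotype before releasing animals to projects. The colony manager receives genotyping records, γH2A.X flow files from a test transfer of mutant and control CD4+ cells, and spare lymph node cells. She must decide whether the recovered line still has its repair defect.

1. Confirm that activated controls far outshine naive cells, because normal proliferation produces strong γH2A.X signaling.
2. Expect dimmer mutants, since they cycle less and lack the enzyme that cuts abasic sites. Requiring brighter staining could reject a good line.
3. Assay sorted, divided cells with an aldehyde-reactive probe, because γH2A.X does not count uncut lesions.
4. Release the line when confirmed deletion accompanies excess abasic sites and annexin V staining, which together indicate failed repair.
5. Check the staining direction against our original stock, because other laboratories report mixed results.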